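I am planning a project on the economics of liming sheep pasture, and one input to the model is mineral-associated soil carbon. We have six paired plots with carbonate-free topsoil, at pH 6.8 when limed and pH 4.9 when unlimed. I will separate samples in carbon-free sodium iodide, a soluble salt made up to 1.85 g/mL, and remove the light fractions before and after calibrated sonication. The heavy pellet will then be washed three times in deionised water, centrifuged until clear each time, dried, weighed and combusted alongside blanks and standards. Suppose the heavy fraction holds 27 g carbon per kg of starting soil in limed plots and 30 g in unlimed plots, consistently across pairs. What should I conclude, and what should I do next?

Taken at face value, liming has lowered mineral-associated carbon by 3 g/kg, or 10%. That requires the separation to retain this carbon equally well in both soils, so it is worth tracing where it goes.

Carbonate cannot explain the gap because the topsoil has none, and the iodide adds no carbon. Residual salt would dilute the pellet's concentration, but that cancels when you multiply by its weight and report per kilogram of starting soil. Calibrated sonication makes unequal aggregate breakup a lesser concern, and centrifuging until clear should retain nearly all the clay.

Clear liquid can still contain dissolved carbon, however. Sodium iodide at that density supplies several moles of sodium per litre, enough to displace much of the exchangeable calcium. From general soil chemistry, I expect calcium bridges to hold more of the organic matter in limed soil at pH 6.8, while at pH 4.9 more is bound through iron and aluminium, which sodium disturbs much less. The deionised washes then lower the ionic strength around the sodium-loaded material, encouraging the released organic matter to dissolve, especially at the higher pH. You would pour it away with the supernatant.

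The method could therefore remove more mineral-associated carbon from limed soil, including the very carbon that liming helped to retain. Agreement across six pairs would not expose this, since the bias follows the treatment, and combustion blanks and standards never experience the loss. I am confident that the route exists, but unsure whether it accounts for 3 g/kg. A real decline through faster decomposition remains possible.

For now, conclude only that less carbon remains in the washed pellet, and keep the liming penalty out of your model. Rerun retained soil from all six pairs, saving the iodide solution and every wash, and measure their dissolved organic carbon against salt-matched standards. Balance that, the light fractions and the pellet against whole-soil carbon. If the limed samples lose about 3 g/kg more into solution, the apparent penalty cannot be separated from extraction. If losses are similar and the balance closes, use the decline.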